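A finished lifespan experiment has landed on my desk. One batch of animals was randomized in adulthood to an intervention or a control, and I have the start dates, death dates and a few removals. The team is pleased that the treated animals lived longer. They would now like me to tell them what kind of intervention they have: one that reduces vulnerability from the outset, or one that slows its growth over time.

They are asking about a property of the intervention, so my answer has to hold in the next batch too. Can anything in this file assure me of that? Narrow intervals cannot, since they omit batch-to-batch variation. And because a higher Gompertz baseline can be offset by a flatter slope, the next batch could gain equally and credit the other parameter. That possibility rests on a small body of work in female mice, but I can't exclude it here.

I can deliver survival curves and a Cox hazard ratio now. I can also fit a·exp(bt) to each arm, counting from treatment onset among animals then alive, and describe this batch by a and ln(2)/b with their intervals. I'll see how much those move under delayed entry and with the oldest survivors censored. Even if they barely budge, my conclusion will stop at longer life.

What the question really needs is an independently run batch. I would estimate its effects separately and, for slope and log baseline in turn, divide the between-batch difference by √(SE₁² + SE₂²). I'd name a category only for an effect that came back with similar sign and size. To call the other parameter unchanged, I'd also need its intervals tight around zero.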